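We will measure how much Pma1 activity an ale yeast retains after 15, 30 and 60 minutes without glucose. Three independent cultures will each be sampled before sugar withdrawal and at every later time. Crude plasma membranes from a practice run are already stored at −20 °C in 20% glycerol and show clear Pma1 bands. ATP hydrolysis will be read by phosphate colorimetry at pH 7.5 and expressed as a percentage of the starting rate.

A quick vanadate-only curve from the stored samples could mistake a background plateau for surviving pump activity. Starvation removes around four fifths of Pma1 activity, and freezing, even with glycerol, removes about half of what remains, potentially leaving only oligomycin-sensitive ATPases detectable.

Every time point will instead use membranes made that day. We will measure sensitivity to 400 µM vanadate and 40 µM oligomycin separately, then subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. Differences within replicate noise will be recorded as undetectable. The expected losses may not transfer to ale yeast, so we will compare fresh and thawed aliquots.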